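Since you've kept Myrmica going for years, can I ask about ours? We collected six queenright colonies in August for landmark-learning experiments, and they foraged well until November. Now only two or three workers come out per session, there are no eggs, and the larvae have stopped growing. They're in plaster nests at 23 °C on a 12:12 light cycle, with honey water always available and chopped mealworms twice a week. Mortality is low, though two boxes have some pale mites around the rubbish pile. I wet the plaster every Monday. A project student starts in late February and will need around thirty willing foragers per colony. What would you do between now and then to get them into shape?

I'd give them a winter, starting now. Myrmica have an internal seasonal cycle, and colonies collected in August normally stop laying and hold their larvae in diapause even when kept warm. Without growing brood there is little demand for food, so few workers forage. With low mortality, yours sound healthy.

Let them fill up on honey water, then step down through a week at about 15 °C and a few days at 10 °C to 5 to 8 °C in the dark. An incubator or a fridge checked with a logger will do. About twelve weeks of cold is a good target. Keep the plaster damp and provide a water tube, checking weekly, because drying out is the main danger. They need no prey while cold.

Clear the rubbish piles first and keep the two boxes with mites apart. Pale mites on refuse are usually scavengers, but if you see many on ants or brood, move those colonies to fresh nests.

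Allow three to four weeks for waking them. Raise the temperature over a week to 21 to 23 °C, give 16 hours of light, and offer fruit flies or chopped mealworms three times weekly. Larval growth and foraging should pick up, with eggs appearing over the following weeks. For late February, that means rewarming around the start of the month. If this leaves under eight to ten weeks of cold, recovery may be patchier, so I'd wake two colonies for the student's pilots and give the other four the full period for experiments in March. Record that difference if you later pool them.

Once they are active, remove the honey water two or three days before sessions and let them earn their sugar in the apparatus, with plain water always available. Count workers before cooling, too. Only a minority forage, so thirty willing ants probably requires several hundred per colony, and smaller colonies may need a lower target.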